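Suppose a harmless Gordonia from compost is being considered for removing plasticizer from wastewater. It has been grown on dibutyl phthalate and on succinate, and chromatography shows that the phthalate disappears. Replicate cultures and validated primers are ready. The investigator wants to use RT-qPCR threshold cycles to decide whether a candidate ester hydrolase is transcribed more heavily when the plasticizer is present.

Begin by digesting 10 mg of drained cells in 100 µL of 40 mg/mL lysozyme, without detergent, for one hour at 37 °C. The reason follows from how the signal arises.

Amplifiable template is roughly proportional to N × L × S × R, where N is the transcript count, L the fraction released, S the fraction remaining unbroken across the target, and R the fraction recovered. Measuring N requires the other factors to be consistent and well above zero.

Steel beads pursue L at the expense of S, probably through shear. Lysozyme cuts peptidoglycan without that force, and opens even this waxy organism when supplied in great excess. Negatively charged surface polymers may soak up smaller doses of the positively charged enzyme, though this is untested.

Purification must then preserve S and R. Use a silica column with its own lysis buffer, because in practice TRIzol serves these digests badly. Confirm distinct ribosomal bands on a gel.

Genomic DNA adds a separate term, so use DNase and verify with reverse transcriptase omitted. Finally, N itself might change during incubation. Validate subtle effects using cells stabilized at collection.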